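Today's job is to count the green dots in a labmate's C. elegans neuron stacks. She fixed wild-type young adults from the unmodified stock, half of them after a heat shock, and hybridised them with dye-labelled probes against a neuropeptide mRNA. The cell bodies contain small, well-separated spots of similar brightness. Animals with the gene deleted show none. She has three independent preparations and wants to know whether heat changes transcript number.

Green dots in worm neuronal somata make me ask where the light comes from. If it came from an mNeonGreen fusion, the tag itself could be forming largely immobile foci, even at single copy. I would then need a matched tag-only strain and a monomeric EYFP version before interpreting them.

These worms carry no transgene, though. The signal comes from dye on probes added after fixation, so there is no fluorescent protein to aggregate. The blank deletion animals also support probe specificity. I can treat this as a standard single-molecule RNA count.

I will hide the treatment labels, outline the same neurons in each animal and detect spots in three dimensions. I will choose a threshold where the count is insensitive to small adjustments, check it against the deletion images and apply it to both groups. Bright nuclear transcription sites will be scored separately. Then I will average cytoplasmic counts per animal, compare heated and unheated worms within each preparation, and report the mean difference with its uncertainty.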